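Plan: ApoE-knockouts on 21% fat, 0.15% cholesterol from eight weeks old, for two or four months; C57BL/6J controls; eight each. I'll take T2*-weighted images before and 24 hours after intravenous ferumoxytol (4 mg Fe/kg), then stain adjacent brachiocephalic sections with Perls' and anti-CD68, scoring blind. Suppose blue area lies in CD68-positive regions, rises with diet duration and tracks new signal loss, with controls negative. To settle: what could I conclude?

I first need to ask whose iron is turning blue. Perls' stains haemosiderin as well as ferumoxytol, and brachiocephalic plaques in fat-fed ApoE-knockouts can bleed, leaving iron in macrophages. That could produce CD68-associated staining that increases with age. The negative C57BL/6J arteries don't exclude it, because they have no plaques.

How much could it explain, though? Iron already present would darken the pre-injection scan too, whereas my blue area tracks signal loss that appeared within 24 hours of dosing. For native iron to explain both, I would need fresh bleeding in that one day across many mice, in proportion to their older deposits. That seems very unlikely. Old deposits could simply correlate with uptake because both increase with plaque size, but at 16 to roughly 25 weeks of age I would expect them to be patchy, and the new signal loss would still need the particles.

I also wonder whether circulating ferumoxytol could mimic wall uptake. Mice clear it within hours, so little should remain, and blood signal would affect the injected controls as well.

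I would conclude that ferumoxytol accumulates in macrophage-rich regions of these plaques, that accumulation increases from two to four months of diet, and that new T2* signal loss reflects it. Adjacent sections establish regional overlap, so I wouldn't claim uptake by individual cells or more uptake per macrophage. Uninjected knockouts would put a number on the native share of the blue area, but the main conclusion holds without them.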